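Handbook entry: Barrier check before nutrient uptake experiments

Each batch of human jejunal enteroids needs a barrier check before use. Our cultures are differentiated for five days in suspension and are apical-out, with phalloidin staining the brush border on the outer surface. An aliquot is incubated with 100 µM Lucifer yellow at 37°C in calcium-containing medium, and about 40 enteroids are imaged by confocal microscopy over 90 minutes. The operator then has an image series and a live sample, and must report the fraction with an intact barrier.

Score these batches by ordinary dye exclusion. Brightness can mislead in differentiated basal-out enteroids, where apical pumps, probably BCRP, concentrate Lucifer yellow in a sealed lumen. Our apical surfaces face the bath, so pumping sends dye outward, and a filled interior indicates a leak.

1. Tally small, round, thin-walled enteroids separately, because their barrier may be immature.
2. Divide each interior intensity by the adjacent bath intensity at every time point. This allows for differences in illumination. Intact enteroids should stay dark for all 90 minutes.
3. Add EDTA in excess of the medium's divalent cations and reimage after 30 minutes. This opens the junctions, so interiors should fill and provide a leaky reference.
4. Place a cutoff between the untreated and EDTA-treated ratios, so that the threshold reflects our own cultures.
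5. Report the fraction that stayed below the cutoff before EDTA, since these enteroids excluded the dye.

Experience with this dye varies between laboratories, so verify the change from dark to filled in every new line.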